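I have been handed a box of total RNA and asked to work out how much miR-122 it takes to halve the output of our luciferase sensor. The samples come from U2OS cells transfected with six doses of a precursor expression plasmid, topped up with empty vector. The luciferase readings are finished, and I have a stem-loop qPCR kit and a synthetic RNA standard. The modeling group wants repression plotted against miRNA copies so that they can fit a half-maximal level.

My horizontal axis worries me. Each higher dose brings more precursor-encoding DNA, which can survive extraction and be counted as miR-122. I could get a smooth curve and still overstate the amount needed for repression. The RNA standard won't expose that. Nor can I trust a blank no-RT well, as the DNA signal largely appears only after reverse transcription.

So I'll digest first, using 5 µg of each sample, 4 units of RNase-free DNase I and 40 units of RNase inhibitor in 20 µL of buffer. They get an hour at 37°C, EDTA to 5 mM, 10 minutes at 75°C, then ice. After requantifying, I'll reverse transcribe 10 ng.

I can't assume the error is constant, so every dose gets a mock-digested twin. With ΔCt as miR-122 minus my reference, 2^(ΔCt digested − ΔCt mock) tells me the inflation. Only a few assays have been examined for this, so I'll also run plasmid alone, with and without DNase, to test ours and verify the digestion. The modelers will get copy numbers from digested RNA only.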